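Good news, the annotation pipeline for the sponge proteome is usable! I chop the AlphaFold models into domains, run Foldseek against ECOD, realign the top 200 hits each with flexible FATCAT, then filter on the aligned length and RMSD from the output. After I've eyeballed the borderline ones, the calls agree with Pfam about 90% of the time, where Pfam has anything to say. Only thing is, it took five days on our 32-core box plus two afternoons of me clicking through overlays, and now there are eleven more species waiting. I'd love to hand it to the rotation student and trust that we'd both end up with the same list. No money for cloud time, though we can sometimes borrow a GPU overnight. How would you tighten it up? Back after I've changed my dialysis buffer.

I'd let Foldseek make the easy calls, realign only the ambiguous domains, and replace the eyeballing with written rules. Those 200 FATCAT runs per domain are almost certainly where the five days go, and many just confirm the same superfamily.

Collapse the hits by ECOD homology group first. As a starting point, accept the best group when its E-value is below 0.001, coverage is at least 70% of both query and target, and any rival group is at least a hundredfold worse in E-value. For the rest, run TM-align on two or three representatives from each of the top five groups. Accept a TM-score of at least 0.5 under both length normalisations, with a lead of about 0.05. That travels across domain sizes better than RMSD. Keep FATCAT for suspected distortions or hinge motions, and label whatever remains ambiguous or unassigned.

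Wherever you use FATCAT, stop filtering on its RMSD after twisting. Even penalised twists make unrelated domains fit better, which may explain some of your borderline cases. Keep its residue pairs, superpose their original Cα coordinates in one rigid fit without outlier rejection, and judge that RMSD together with aligned length. Score the halves separately if there is a large hinge. Rescoring your saved alignments will quickly show whether this rejects more wrong hits at the same sensitivity.

Tune those cutoffs on your finished sponge run, using your manual decisions and holding back some families as a test. Compare with Pfam at clan level, since some disagreements may only be naming. Expect lower accuracy where Pfam is silent, because those are the harder domains.

Before searching, set aside domains with mean pLDDT below about 70. If chopping involves any judgement, automate it with Merizo or Chainsaw, which is a good use of the borrowed GPU. The searches can stay on your CPUs, and I'd expect hours per species. If too many known domains go missing, rerun just the unassigned ones with Foldseek's exhaustive search.

For the handover, put everything in one Snakemake workflow with pinned software, a frozen ECOD release and a fixed rule for ties. Save raw scores so that changing a threshold needs no new search, and log manual overrides separately. Then both run the same 200 domains independently. When your lists match, the student can start on the other eleven.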